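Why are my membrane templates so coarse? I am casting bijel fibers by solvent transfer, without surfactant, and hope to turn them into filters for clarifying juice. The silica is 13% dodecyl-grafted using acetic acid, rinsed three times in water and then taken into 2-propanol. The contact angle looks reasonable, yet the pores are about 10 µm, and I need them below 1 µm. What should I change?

Change the pH before the alcohol exchange. Three rinses leave the dispersion around pH 3, and that last aqueous pH still governs particle charge in 2-propanol. Add 0.1 M NaOH to the washed aqueous dispersion until it reads 7–8, aiming for 8 at your coverage and staying well below 10. Then centrifuge and redisperse in 2-propanol twice. Expect roughly tenfold smaller pores, although you might think charge would hinder adsorption. Your contact angle is nearly blind to this change. The best setting varies with the system, so check pores from core to rim.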